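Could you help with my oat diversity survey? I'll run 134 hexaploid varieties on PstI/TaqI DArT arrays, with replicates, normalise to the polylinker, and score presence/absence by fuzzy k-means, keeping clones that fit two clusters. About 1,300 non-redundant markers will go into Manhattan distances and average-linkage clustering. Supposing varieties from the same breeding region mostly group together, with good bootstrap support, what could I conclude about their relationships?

Each marker scores a shared restriction fragment, so your distances essentially count mismatches. In a hexaploid, a clone could detect duplicated loci, making varieties match through different copies. However, intermediate dosage patterns tend to fail your two-cluster filter, and a copy present in everyone usually just hides a polymorphism. Remaining false matches would have to follow geography across many of your 1,300 markers to invent regional groups. They are much more likely to blur them slightly.

You could conclude that varieties from the same region are generally more alike genetically, consistent with shared parents and local selection. Exceptions would suggest germplasm exchange, with the tree describing overall similarity rather than exact pedigrees.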